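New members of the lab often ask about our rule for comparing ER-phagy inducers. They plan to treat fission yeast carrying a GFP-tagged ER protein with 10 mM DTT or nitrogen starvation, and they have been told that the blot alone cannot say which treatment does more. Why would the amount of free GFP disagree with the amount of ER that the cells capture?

The cause is unsettled. In fission yeast, DTT can yield less free GFP but more autophagosomes with membrane cargo, though the evidence is a single comparison in which strains and timing differed. DTT may partly inhibit vacuolar proteases, which it blocks at 8 mM in budding yeast. Alternatively, it may slow autophagosome fusion with the vacuole.

1. Use wild-type reporter cells with Cpy1-mCherry marking the vacuoles, because seeing delivery is informative under either explanation.
2. Image and blot the same cultures at 12 and 24 hours of each treatment, so that strain and timing cannot explain a disagreement.
3. Read the results together, since cleavage needs both arrival and digestion. Less cleavage under DTT with equal or greater vacuolar GFP points to impaired proteolysis. Report a decrease in both as lower delivery.
4. To measure capture, count autophagosomes enclosing a membrane ring by electron microscopy of fusion-defective fsc1Δ cells. Keep this result separate, because captured cargo has yet to be delivered.
5. Try ranking the treatments by vacuolar GFP first, and present the matched blots beside that ranking.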